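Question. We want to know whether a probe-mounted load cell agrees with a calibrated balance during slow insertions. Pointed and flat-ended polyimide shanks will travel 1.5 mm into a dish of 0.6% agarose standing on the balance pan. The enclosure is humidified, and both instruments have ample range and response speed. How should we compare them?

Model answer. Evaporation could make the balance drift, but humidification keeps this small.

Unlike tips will be breaking a soft solid, which can make their forces hard to interpret. Sharp, thin shanks may cut straight cracks at steady force, whereas blunt ones may create cones and far steeper slopes. Friction can also produce a rise. Laboratories differ here, so anyone explaining a slope should check cracks and friction.

Our question needs no such explanation. The dish stands on the balance, so both instruments bear the same force, whatever generates it. Zero both before contact, record simultaneously, and convert the balance readings at 9.81 mN per gram. Plot one against the other, and check for a slope of one and an intercept of zero.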